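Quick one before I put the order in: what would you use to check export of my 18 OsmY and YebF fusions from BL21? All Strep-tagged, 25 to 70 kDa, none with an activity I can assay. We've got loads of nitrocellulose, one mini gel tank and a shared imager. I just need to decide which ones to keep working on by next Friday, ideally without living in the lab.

I'd dot blot the medium. Induce 2 mL cultures overnight at 25 °C, spin twice, and spot 2 µL of supernatant, neat and diluted fivefold, onto nitrocellulose. Alongside, spot lysed pellets restored to the culture volume. Include empty vector, a Strep-tagged positive and, ideally, medium from a tagged cytoplasmic protein to gauge leakage.

Dry, block with 3% BSA (milk contains biotin), and probe with Strep-Tactin HRP or an anti-Strep-tag antibody. With Strep-Tactin, add avidin to mask the host's biotinylated protein. Everything fits in one imaging session.

Then run the best six on one western, medium beside pellet, since dots can't distinguish intact fusions from fragments. Ponceau stain first: medium that resembles the pellet suggests lysis. Keep those with strong, full-length bands in otherwise fairly clean medium.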